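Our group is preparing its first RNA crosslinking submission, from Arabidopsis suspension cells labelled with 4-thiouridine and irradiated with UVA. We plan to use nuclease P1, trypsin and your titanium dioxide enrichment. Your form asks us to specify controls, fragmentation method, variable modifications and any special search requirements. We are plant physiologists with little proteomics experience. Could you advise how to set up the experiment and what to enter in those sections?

Start with a pilot, because 4-thiouridine uptake varies. Try 0.1, 0.5 and 1 mM for about four hours, protected from UV, checking viability and incorporation (thiol biotinylation dot blot). Wash, irradiate a thin layer on ice at 365 nm (initially 1 to 2 J/cm²), and isolate complexes by oligo(dT) capture or immunoprecipitation before digestion. Avoid phosphate buffers, which compete for titanium dioxide.

For controls, enter "labelled without UVA; unlabelled with UVA; unenriched input", with three independent cultures for the main experiment.

For fragmentation, enter "HCD, normalised collision energy about 30".

For variable modifications, enter "methionine oxidation, protein N-terminal acetylation", adding fixed carbamidomethyl cysteine if you alkylate.

Under special requirements, enter "RNA crosslink search (such as OpenNuXL), 4-thiouridine adducts of one to three nucleotides including H2S loss, with both monophosphate (+306.0253 Da) and diphosphate (+385.9916 Da) mononucleotides, Arabidopsis plus contaminants, 1% crosslink false discovery rate, separate phosphopeptide search".

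Although P1 leaves monophosphates, the diphosphate can dominate. Check in your pilot that it survives lambda phosphatase, which strips lookalike protein phosphates.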